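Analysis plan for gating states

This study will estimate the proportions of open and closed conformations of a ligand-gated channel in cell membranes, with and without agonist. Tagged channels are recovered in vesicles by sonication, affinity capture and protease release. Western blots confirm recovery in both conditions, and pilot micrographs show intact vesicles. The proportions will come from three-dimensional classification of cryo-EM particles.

Every eluate will pass through a size-exclusion column, and its void peak will supply the particles for classification. Distinguishing similar conformations demands good signal-to-noise, and noisy images can yield unreliable proportions. Direct eluates probably contain small background material that survives washing and is partly retained during centrifugal concentration. The column holds this material back while the vesicles emerge together.

For each condition, we will inject 0.5 ml of concentrated, clarified eluate onto Superose 6 Increase 10/300 in cold elution buffer. Void fractions, expected around 8.5–9 ml, will be concentrated to roughly 30 µl, given agonist or vehicle, and frozen without delay.

Because the benefit rests on limited qualitative evidence, we will reserve some column input and image it at the same vesicle concentration and comparable ice thickness. Contrast, distribution and two-dimensional averages will be the criteria. The chromatogram will not serve as a purity test, because vesicles scatter light.

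Only after these checks will we classify both conditions with identical settings and report the proportions for each independent preparation.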